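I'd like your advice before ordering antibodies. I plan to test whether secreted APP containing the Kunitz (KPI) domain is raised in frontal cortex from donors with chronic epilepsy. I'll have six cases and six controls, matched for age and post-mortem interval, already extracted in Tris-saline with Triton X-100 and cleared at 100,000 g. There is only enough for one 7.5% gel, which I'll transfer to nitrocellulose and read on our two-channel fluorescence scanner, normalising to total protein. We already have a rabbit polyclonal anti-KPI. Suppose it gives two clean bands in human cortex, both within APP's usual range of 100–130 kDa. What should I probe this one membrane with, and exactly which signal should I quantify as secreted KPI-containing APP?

Begin with what is in your tubes. A 100,000 g supernatant is usually treated as the secreted fraction because membranes pellet, but that holds for tissue homogenised without detergent. Your Triton has dissolved the membranes, so full-length APP remains alongside the secreted forms.

Both carry the KPI domain, so your polyclonal cannot distinguish them. It is tempting to call the lower band secreted and the upper full-length, but glycosylation and splicing shift mobility by about as much as cleavage does. The two bands could be immature and mature full-length protein, with secreted APP hidden beneath either.

Would an antibody to the cytoplasmic tail settle it? You would look for a KPI band lacking that signal, but abundant full-length APP695 can run at the same position, and subtracting signals from different antibodies is unreliable. Ordinary antibodies to the N-terminus or the amyloid-beta region also recognise uncleaved protein.

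What belongs only to secreted APP is the new end created by cleavage. An antibody requiring that end ignores full-length protein, leaving you to separate secreted KPI forms from secreted APP695. They are 56 to 75 residues longer, which a well-run 7.5% gel should resolve. Your matching and total-protein normalisation are reasonable, and twelve samples fit on a fifteen-well gel.

I would probe with your rabbit anti-KPI and a mouse monoclonal specific for the cleaved end of sAPPα, such as 2B3, in separate channels. Quantify the mouse-channel signal in the slower sAPPα band that aligns with KPI staining, divided by total protein. Use the KPI channel only for identification, and report the result as KPI-containing sAPPα, since beta-cleaved forms go unmeasured. As the one check, run recombinant sAPPα695 and sAPPα751 together in a spare lane to confirm separation, without which you cannot claim an isoform-specific result. I am confident that KPI intensity alone cannot answer your question, and moderately confident that these bands will resolve well enough to measure.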